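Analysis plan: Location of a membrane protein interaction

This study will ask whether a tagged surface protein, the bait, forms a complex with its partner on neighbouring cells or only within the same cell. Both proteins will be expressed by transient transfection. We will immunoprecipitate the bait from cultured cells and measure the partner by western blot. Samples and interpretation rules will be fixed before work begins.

Most people would first mix bait-only cells with partner-only cells, and read a blank beside a positive co-transfection as cis-only binding. That can mislead. In HEK-293T cells, overexpressed β8 integrin detectably co-precipitates neighbouring Nrp1 only when the integrin cells also express Nrp1. The evidence consists of unquantified blots, and extension to other pairs, cell types or endogenous levels is unestablished. We will therefore proceed as follows.

1. We will run both bait-only and bait-plus-partner cells with partner-only neighbours. Populations will be transfected separately, trypsinized and mixed after 24 hours, and co-cultured for 48 hours.
2. Bait cells and neighbours will carry different orthologues. The antibody must detect the neighbours' version and give no band in lysate containing only the other.
3. Each bait population will also be mixed with empty-vector neighbours. A band would mean that something besides the neighbours' transfected protein is being detected.
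4. Each bait population and the partner-only cells will be lysed separately, combined and precipitated. A band, with step 3 clean, would show association after lysis.
5. Every partner signal will be divided by the bait recovered.

Why would partner in the bait cells matter? The cause is not known. It might bridge to partner on the neighbour, stabilize a weak complex or raise surface bait, and the comparison is useful in each case.

If the conventional mix gives a band that its controls lack, we will accept that design as sufficient. If either control is comparable to the bait-plus-partner co-culture, we will not call that signal trans, since the conventional negative may be right. If neither co-culture gives a band, we will report no trans complex detected under these conditions. If only the bait-plus-partner co-culture does, with clean controls, we will report evidence for a trans complex dependent on partner in the bait cells, noting that protein or plasmid transfer is not excluded.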